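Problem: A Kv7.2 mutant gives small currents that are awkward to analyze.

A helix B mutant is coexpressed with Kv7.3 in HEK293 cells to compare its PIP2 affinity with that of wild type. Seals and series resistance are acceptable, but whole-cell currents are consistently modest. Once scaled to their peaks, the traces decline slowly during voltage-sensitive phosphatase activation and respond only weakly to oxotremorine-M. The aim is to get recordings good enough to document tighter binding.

Possible cause: The small current may itself be the answer. A channel that needs extra PIP2 is underactive at resting lipid levels, yet it can still resist depletion by both phosphatase and receptor. Calling it a tighter binder would invert the ranking.

Action: Do not add more channel DNA. Transfect mutant and wild type at identical amounts and subunit ratios, each with and without PIP5K to raise PIP2. Measure unscaled current density at +40 mV and divide the mean with PIP5K by the mean without it. Bootstrap the difference between the two ratios, and check surface expression.

Interpretation: If surface levels are normal, the mutant's ratio is larger and PIP5K closes the gap with wild type, report an increased PIP2 requirement. If a gap remains, very weak binding and defects in trafficking, conduction or coupling all remain possible. In either case, describe decay and recovery half-times only as kinetics.

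Limits: Few mutants are known to behave this way, and rescue may reflect gating as well as binding. Verify with diC8-PIP2 dose-response curves in excised patches.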